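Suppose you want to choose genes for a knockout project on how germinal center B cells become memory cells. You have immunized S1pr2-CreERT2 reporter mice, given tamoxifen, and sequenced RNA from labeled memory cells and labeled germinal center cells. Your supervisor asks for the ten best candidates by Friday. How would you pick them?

Most of you would rank the expression differences. But perhaps half those memory cells never entered a germinal center, because activated precursors get labeled too, even with late tamoxifen. Your ranking would mix two lineages. Gate on switching, and you discard real descendants. Gate on antigen, and you may enrich impostors.

So repeat the sort using ZsGreen reporter mice with doxycycline-repressed H2B-mCherry, which halves at every division. Give doxycycline on days 6–12 and tamoxifen on day 9, then sequence green memory cells as mCherry-dim as germinal center cells. Labs disagree here, so first verify that dim cells outscore bright ones for mutations.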